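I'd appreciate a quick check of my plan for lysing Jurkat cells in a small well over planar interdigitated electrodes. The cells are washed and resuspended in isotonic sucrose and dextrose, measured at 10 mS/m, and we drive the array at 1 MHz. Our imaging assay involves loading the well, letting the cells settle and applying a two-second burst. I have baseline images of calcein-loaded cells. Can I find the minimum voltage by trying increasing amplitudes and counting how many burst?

Yes, go ahead. Stationary tests mislead in saline, where negative dielectrophoresis moves cells to weak-field electrode centres and flow is needed to carry them over the edges. At 10 mS/m and 1 MHz, your intact cells experience positive dielectrophoresis, which draws them towards the strong field at the edges.

Use a fresh loading for each amplitude, keeping conductivity, cell density and burst length constant. Score rupture in brightfield alongside calcein loss, include an unpowered control and check for warming. Choose the lowest voltage that leaves no intact cells across repeat loadings.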